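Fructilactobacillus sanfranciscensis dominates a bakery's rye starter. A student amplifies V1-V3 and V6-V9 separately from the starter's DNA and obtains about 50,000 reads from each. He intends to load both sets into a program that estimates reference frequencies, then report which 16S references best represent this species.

**Could one region resolve this species better than two?**

Yes, this is fairly common. Because the program fits counts instead of intersecting lists, it may explain amplification bias or read errors with additional references.

**How can he find out?**

He runs the full community on V1-V3, V6-V9 and both, with matching settings. Within each run, he apportions every target-species group's frequency equally among its references and converts these to within-species proportions p. Ambiguity is exp(−Σ p ln p).

**What should he present?**

He presents all three ambiguities and treats the lowest run's candidates as tentative, pending checks against both regions' reads.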